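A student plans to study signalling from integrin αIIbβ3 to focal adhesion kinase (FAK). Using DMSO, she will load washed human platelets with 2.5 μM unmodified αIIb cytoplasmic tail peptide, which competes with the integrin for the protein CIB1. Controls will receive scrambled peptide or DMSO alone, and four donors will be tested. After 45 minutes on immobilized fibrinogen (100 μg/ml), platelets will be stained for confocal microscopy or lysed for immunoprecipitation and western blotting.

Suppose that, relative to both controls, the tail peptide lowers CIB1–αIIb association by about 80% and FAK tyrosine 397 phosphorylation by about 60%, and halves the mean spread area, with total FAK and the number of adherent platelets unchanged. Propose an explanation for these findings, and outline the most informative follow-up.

Let's start with delivery. Peptide competition comes from work on purified proteins, where the target is freely accessible. Platelets have a membrane that an unmodified, charged peptide crosses poorly, so we depend on the DMSO step. Could our 80% loss of association simply arise after lysis? Carried-over peptide could contribute, but that cannot halve the area of platelets fixed intact. With scrambled peptide and DMSO both inactive, entry is the likeliest reading.

Next, competition assumes that the peptide captures mainly one partner. The membrane-proximal αIIb sequence also contacts other proteins, including the β3 tail, and scrambling destroys those interactions too. To change our explanation, they would have to account for most of the phenotype. Unchanged adhesion argues against gross integrin inactivation, and the intended complex is strongly disrupted, so CIB1 remains the leading candidate, though not a proven one.

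We therefore propose that CIB1 binding to ligand-occupied αIIbβ3 promotes FAK autophosphorylation at tyrosine 397 and the actin remodelling needed for spreading, while being dispensable for attachment. Our best follow-up is to test the peptide in wild-type and Cib1-null mouse platelets, alongside a point-mutant peptide verified to have lost CIB1 binding. We expect inhibition only with the binding-competent peptide and only when CIB1 is present, provided the null platelets retain enough response to measure. Rescue with excess CIB1 is less decisive, because it could just mop up peptide. An early time course with a FAK inhibitor would then test whether FAK activation drives spreading or follows it.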